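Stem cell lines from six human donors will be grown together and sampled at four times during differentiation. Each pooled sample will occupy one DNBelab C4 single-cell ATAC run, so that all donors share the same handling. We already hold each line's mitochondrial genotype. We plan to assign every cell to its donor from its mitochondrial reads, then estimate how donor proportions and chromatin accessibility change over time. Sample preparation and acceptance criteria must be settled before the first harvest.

Mitochondrial DNA is usually retained by fixing whole cells with formaldehyde, but this gives weak recovery on C4 and would leave donor-specific positions thinly covered. Pooling does not alter that chemistry. The suspected, unconfirmed cause is that crosslinks stall the polymerase in droplets.

Every washed pool will instead receive 1 mL of precooled absolute methanol for 10 minutes on ice, which may roughly triple the mitochondrial share or better. Cells will be rinsed in cold PBS, held on ice for 10 minutes in 0.1% NP-40 buffer lacking Tween-20 and digitonin, and washed three times before tagmentation.

Because the evidence is narrow, we will first test both fixatives on undifferentiated and differentiated cells, comparing mitochondrial depth and transcription start site enrichment. Leakage could confuse assignments, so a human–mouse mixture must show under 1% mitochondrial contamination.

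We will mask nuclear mitochondrial copies for alignment, match cells to known genotypes, and exclude mixed profiles. Donor proportions and accessibility will be calculated at each harvest from cells with several thousand unique nuclear fragments.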